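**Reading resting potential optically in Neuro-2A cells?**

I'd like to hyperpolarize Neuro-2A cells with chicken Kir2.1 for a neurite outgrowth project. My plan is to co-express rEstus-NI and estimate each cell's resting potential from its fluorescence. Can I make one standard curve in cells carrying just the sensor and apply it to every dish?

**Best answer**

Expect that curve to misread your hyperpolarized cells. Overexpressed Kir2.1 shrinks ASAP-type sensor responses and shifts their midpoints positive in HEK293T cells, and the chicken channel interferes with rEstus-NI in Neuro-2A too.

First voltage-clamp several cells with and without the channel from −120 to +80 mV, keeping sensor DNA equal and balancing with filler plasmid. Verify channel current and include strongly expressing cells. Test rEstus2s-A79W alongside, although its protection is established only for mouse Kir2.1 in HEK293T. Choose a pairing whose response size, midpoint and scatter are unchanged by the channel.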